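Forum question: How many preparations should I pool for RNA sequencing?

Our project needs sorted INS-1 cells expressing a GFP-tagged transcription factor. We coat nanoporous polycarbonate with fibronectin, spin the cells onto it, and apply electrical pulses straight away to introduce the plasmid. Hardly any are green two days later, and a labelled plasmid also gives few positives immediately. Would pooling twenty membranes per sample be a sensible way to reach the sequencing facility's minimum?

Best answer: Hold off on pooling, because your yield is probably limited by what the cells land on. Fibronectin can work when cells grow on it for hours, but yours have only minutes. Centrifugal force does not appear to replace the early attachment that seals a cell around a pore. Plain and PVP-treated polycarbonate also deliver poorly under this timing.

Use membranes carrying roughly 12 nm of alumina, grown by atomic layer deposition at 90 °C, and expect a large increase. Because the evidence against fibronectin is slim and the sealing mechanism unproven, test both coatings with your usual timing and read labelled plasmid at once.

Then reseed a counted sample and calculate the yield at 48 hours:

Green cells per membrane = cells harvested × (final count / number reseeded) × GFP-positive fraction.

Divide the facility's minimum by that yield, allowing for sorting losses, to get your membrane number. Count the cells directly, since efficient delivery can cause losses that viability dyes overlook. If numbers drop relative to untreated cells and cells pulsed without DNA, try less plasmid.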